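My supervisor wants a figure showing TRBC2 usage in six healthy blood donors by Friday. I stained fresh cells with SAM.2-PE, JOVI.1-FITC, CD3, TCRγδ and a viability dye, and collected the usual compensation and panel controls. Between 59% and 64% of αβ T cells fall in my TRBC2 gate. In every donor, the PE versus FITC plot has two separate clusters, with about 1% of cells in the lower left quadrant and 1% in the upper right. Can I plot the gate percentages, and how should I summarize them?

Yes, you can plot them as measured.

Direct counting goes wrong when a weak anti-TRBC2 stain lets positive cells sink into the background. That can happen with SAM.2, and normalizing to single positives does not undo it. The missed cells then pile up as double negatives. You have only about 1% in that quadrant, with separate clusters in every donor, so there is no sizable pool of overlooked cells. Your co-stain shows that the reagent is working.

Finish the analysis in the ordinary way:

1. Apply your compensation, and use the same sequence of lymphocyte, singlet, live and CD3+TCRγδ− gates for all six files.
2. Keep the quadrant boundaries in the gaps between clusters.
3. For each donor, compute %TRBC2 = 100 × TRBC2+ αβ T cells / all αβ T cells. State whether the small double-positive group is included, and treat it consistently.
4. Draw one point per donor, and add the mean and standard deviation. Average any replicate tubes first, since your sample size is six people.
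5. Put a representative two-color plot beside the summary so that readers can see the separation.
6. Name the clones, fluorochromes and parent gate in the legend, and give the double-negative and double-positive percentages.

You have no reason to buy another clone or adjust the numbers. Nor do you need to estimate usage from TRBC1-negative cells, which is a fallback for healthy samples with two clean TRBC1 peaks when no validated TRBC2 stain is available.

These antibodies give mixed results from one laboratory to another, so glance at the same quadrant whenever you change the lot or protocol. For Friday's figure, the data you have are sufficient.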